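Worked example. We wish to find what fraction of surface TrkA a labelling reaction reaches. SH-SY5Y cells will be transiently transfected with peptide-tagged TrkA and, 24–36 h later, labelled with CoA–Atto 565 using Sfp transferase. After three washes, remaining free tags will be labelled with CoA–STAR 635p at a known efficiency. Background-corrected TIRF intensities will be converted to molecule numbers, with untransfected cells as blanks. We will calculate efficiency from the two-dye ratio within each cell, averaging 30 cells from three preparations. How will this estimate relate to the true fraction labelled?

Your two reactions divide one pool of tags. If a cell has N accessible receptors, the first labels Ne₁ and the second labels N(1 − e₁)e₂. With r as the ratio of Atto 565 to STAR 635p molecules, e₁ = re₂/(1 + re₂).

Transient transfection could make N vary tenfold or more between cells, but N cancels in each cell's ratio. Expression would matter only if bright cells exhausted the reagent or saturated the camera, or if dim cells sank into the background. At the usual micromolar concentrations, CoA–dye greatly exceeds surface tags, and the imaging limits are easily seen. A plot of efficiency against total receptor number should therefore be essentially flat.

The pool could also change between reactions, because newly delivered TrkA can receive only the second dye. If the true efficiency were 70% and fresh receptors added 10% to the pool, you would read about 64%. A large error would require much of the surface population to be replaced during the procedure. With short, consecutive reactions and no added NGF, I would roughly expect a bias of a few percentage points, and less if the cells are kept cool.

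Finally, Atto 565 can transfer energy to STAR 635p, which would lower the first dye's count. However, each tag carries only one dye, so transfer requires differently labelled receptors within several nanometres of each other. Some unstimulated TrkA dimerises, but only mixed pairs contribute, and only partly, so this should also be minor.

The estimate should therefore be close to the true fraction of accessible surface TrkA labelled, with at most a small downward bias under ordinary conditions. Calculate it per cell with the correction for e₂, then average as planned. For example, r = 2 and e₂ = 0.8 give an efficiency of about 62%.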